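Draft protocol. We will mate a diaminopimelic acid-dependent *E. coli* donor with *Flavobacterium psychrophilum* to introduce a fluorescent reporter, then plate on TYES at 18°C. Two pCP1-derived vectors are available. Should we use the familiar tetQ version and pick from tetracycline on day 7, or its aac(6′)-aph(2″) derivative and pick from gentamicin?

Comments. Both routes let growth stand in for possession of a plasmid. Wherever unchanged cells vastly outnumber changed ones, even rare escapes from selection can fill a plate.

Here the unchanged cells are recipients, which withholding diaminopimelic acid cannot remove. On tetracycline-TYES they can form hundreds of colonies by days 6–7, even with a plasmid-free donor, so you could pick a whole set of supposed reporter strains containing no reporter. The cause is unknown. Take the gentamicin route, which gives real transconjugants in 3–4 days without that background, though the evidence covers only one strain and medium.

1. Select on TYES with 10 µg/mL gentamicin.
2. Include a mating with the plasmid-free donor, matching cell numbers, plate batch and incubation.
3. Inspect daily, and pick while that control is blank.
4. Restreak beside the parent and confirm the plasmid by extraction.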